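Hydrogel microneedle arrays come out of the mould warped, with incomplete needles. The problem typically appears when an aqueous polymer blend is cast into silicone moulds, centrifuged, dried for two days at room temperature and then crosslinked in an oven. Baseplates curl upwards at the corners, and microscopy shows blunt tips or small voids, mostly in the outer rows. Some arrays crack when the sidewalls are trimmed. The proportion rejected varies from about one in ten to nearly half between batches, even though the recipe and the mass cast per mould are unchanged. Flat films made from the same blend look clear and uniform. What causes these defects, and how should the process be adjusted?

Uneven drying is the likeliest cause. Edges set first and shrinkage lifts the corners, while changing room humidity explains the batch variation. Dry at about 20 to 25 °C and 40 to 50% humidity, away from draughts, to constant mass. Then ramp the oven gradually, since residual water can create voids.

Blunt outer tips also suggest incomplete filling. Degas the blend, clean the moulds, and spin in a swing-out rotor at about 3,000 g for 15 minutes. If needed, fill the tips with a thin first layer, then top up.

Inspect after spinning, drying and curing. Voids present immediately implicate filling, while later defects implicate drying or heating.

Trim sidewalls before crosslinking, while they are less brittle. If curling persists, cure with the baseplate edges lightly clamped.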